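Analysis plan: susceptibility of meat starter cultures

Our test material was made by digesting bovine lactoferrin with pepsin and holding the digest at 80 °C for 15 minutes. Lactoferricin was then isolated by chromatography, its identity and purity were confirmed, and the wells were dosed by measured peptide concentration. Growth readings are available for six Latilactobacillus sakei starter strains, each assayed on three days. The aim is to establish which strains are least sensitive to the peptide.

The heating step would matter if these wells contained crude hydrolysate. The activity of that mixture may depend on larger fragments or on peptides acting together, and it can fall sharply when pepsin is stopped by heat instead of by raising the pH to 8.0. These wells, however, contain purified lactoferricin, which tolerates the treatment and was identified and quantified afterwards. Other digest components play no part in the measurement, so the standard analysis applies to the existing plates.

After subtracting the medium background, we will calculate percentage inhibition as 100 × (1 − treated reading / untreated reading), using each strain's own growth control. The minimum inhibitory concentration will be the lowest peptide concentration that reaches 50% inhibition. Strains that never reach it will be recorded as above the highest concentration tested.

Strains will be ranked by their median across days, with ranges shown. Those separated by only one twofold dilution will be considered indistinguishable, and a repeatable gap of at least fourfold will mark a less sensitive strain. Conclusions will apply to purified lactoferricin in broth.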